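What does a normal reading actually guarantee? I've been reading that mice with mild coordination problems can cross a narrow beam in the usual time by crawling. Their impairment shows up once someone scores how they cross as well as how quickly.

Fly memory neurons offer something similar. After several days with an added sodium channel they hardly spike, yet their axonal calcium responses can look ordinary, probably because slow depolarisations and local adjustments keep calcium entering. In both cases the number holds while the process behind it changes.

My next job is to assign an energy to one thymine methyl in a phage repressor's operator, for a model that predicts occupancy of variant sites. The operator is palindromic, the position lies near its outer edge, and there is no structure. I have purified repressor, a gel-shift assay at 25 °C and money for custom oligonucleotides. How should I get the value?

My instinct is to remove the methyl with uracil and measure Kd. But that would judge a missing part by the end result alone, and a change of strategy could conceal the cost. Kd would be my crossing time, and binding to distorted DNA would be the crawl. I could enter zero for a methyl worth around 1 kcal/mol. Unlike a mouse, the complex can't simply be watched, and equal gel mobility won't exclude local distortion.

Uracil can spare affinity despite methyl recognition, apparently through rearrangement. That's known at just one position, so I'll check mine. I'll order 60-base-pair duplexes with T:A, U:A, C:G and 5-methyl-C:G in one half-site, and calculate both 0.59 ln[Kd(U)/Kd(T)] and 0.59 ln[Kd(C)/Kd(5-methyl-C)] in kcal/mol from replicates. Then I'll footprint them with DNase I, free and saturated. If only the uracil complex looks abnormal and methylcytosine restores binding, I'll use the cytosine pair's estimate.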